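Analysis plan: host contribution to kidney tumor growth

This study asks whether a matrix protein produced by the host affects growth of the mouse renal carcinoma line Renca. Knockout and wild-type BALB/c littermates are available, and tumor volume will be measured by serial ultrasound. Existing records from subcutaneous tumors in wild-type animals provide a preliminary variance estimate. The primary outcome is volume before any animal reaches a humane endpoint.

Each genotype will be randomized between kidney and flank implantation, with sex, age and inoculum matched, because either location alone may conceal a host effect. This precaution rests on limited breast cancer evidence, so neither site is presumed more sensitive. A pilot at both will set timing and group sizes.

We will regress log volume on genotype, site, time and their interactions, including a mouse random effect, and test genotype by site directly. Each site will receive its own genotype ratio and confidence interval. Null findings will be stated for that site, dose and period only.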